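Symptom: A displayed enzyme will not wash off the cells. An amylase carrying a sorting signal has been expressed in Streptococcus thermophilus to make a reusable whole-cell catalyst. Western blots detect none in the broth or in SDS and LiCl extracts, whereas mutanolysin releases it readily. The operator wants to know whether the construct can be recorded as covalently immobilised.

Interpretation: Record it as tightly wall-associated for now. Trapped or strongly adsorbed proteins can withstand both extractions and emerge on digestion, even when the host has no sortase.

Action: Express a version with a disabled sorting motif, and compare every fraction with the original at equal cell equivalents. More amylase in the broth or extracts supports motif-dependent anchoring, even if plenty remains in the digest. An unchanged distribution is inconclusive. In that case, check retention on purified walls after boiling in SDS, or identify the peptidoglycan linkage by mass spectrometry for direct proof.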